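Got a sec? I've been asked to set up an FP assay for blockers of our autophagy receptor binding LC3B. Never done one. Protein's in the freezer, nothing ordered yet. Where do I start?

Start by choosing a fluorescent LC3-interacting region (LIR) peptide as your tracer, and order your receptor's LIR unlabeled. You'll watch polarization rise as LC3B binds the small tracer, then fall when a blocker displaces it. I'm assuming the frozen protein is LC3B; if it's the receptor, you'll need LC3B too.

Label your receptor's LIR if it binds tightly and is likely to stay soluble with a dye. If it's weak or untested, consider labeling a tighter LIR for the same site, such as FYCO1's, keeping boundaries known to bind. That takes less protein, though it may miss blockers selective for your receptor.

For your own LIR, choose about 12 to 18 residues, keeping the acidic residues just upstream. Order the tracer with fluorescein on a short N-terminal linker and at least 95% purity. TAMRA is better if your compounds tend to fluoresce. Add a labeled version with the two key hydrophobic residues changed to alanine as a nonbinding control. Get black, nonbinding 384-well plates, and check that your reader has polarization optics for the dye, about 485 nm excitation and 530 nm emission for fluorescein.

Make peptide stocks in DMSO and check that the tracer stays dissolved in buffer, then spin the thawed protein and measure its concentration. Try 20 µL wells containing 25 mM HEPES pH 7.4, 150 mM NaCl, 0.5 mM TCEP and 0.01% Tween-20. Hold tracer at 10 nM and titrate LC3B in twofold steps down from about 50 µM, since LIR affinities are often micromolar. Include buffer-only and tracer-only wells, spin out bubbles, and read at 30 and 60 minutes to check stability. You want a saturating curve with a rise of roughly 70 mP or more.

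Next, fix LC3B at the concentration giving 50 to 70% binding and titrate your receptor's unlabeled peptide, which should bring the signal back to the free tracer value, confirming that they compete. Check tolerance of 1 to 2% DMSO, then run 16 wells each of bound and displaced controls. A Z′ above 0.5 means you're ready for compounds. Always save total intensity too, as it exposes fluorescent compounds and quenchers. Confirm hits against your receptor itself, for instance by pull-down.

If the window is small, move the dye to the other end or use GST-tagged LC3B for extra mass. If binding is too weak, try a phosphorylated LIR where your receptor is regulated that way.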